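A biochemist would naturally assume that if a compound raises a protein's melting temperature, and deleting one domain abolishes the rise, that domain holds a specific binding site. Yet an ordinary detergent can give the same small shift and the same pattern, probably because exposed greasy surfaces bind many molecules weakly.

Antibody staining can mislead too. Mast cells in older mouse marrow cultures take up antibodies regardless of what those antibodies recognize. Compared with a tube lacking the antibodies, they seem to bear markers of other blood lineages. Matched antibodies against an irrelevant target expose the mistake.

In both cases, a blank cannot show what any similar substance would have done.

**Exercise**

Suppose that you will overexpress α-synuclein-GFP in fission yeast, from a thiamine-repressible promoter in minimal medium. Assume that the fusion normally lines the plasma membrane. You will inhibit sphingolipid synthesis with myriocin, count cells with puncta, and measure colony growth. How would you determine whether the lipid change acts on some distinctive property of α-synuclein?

**Solution**

The test compound belongs to a broad class of sticky molecules, and α-synuclein belongs to a broad class of membrane cargo. Empty vector or soluble GFP would resemble the blank tube, since neither adds such cargo. Against them, a general trafficking defect would be read as specific aggregation. We need the equivalent of the irrelevant antibody, though here it must also be directed to the right place.

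In budding yeast, disrupting sphingolipid synthesis sends even harmless plasma membrane-anchored GFP into puncta and can make it toxic, while leaving soluble GFP unaffected. Fission yeast may behave similarly, and an anchored control will test that suspicion.

Add the last nine residues of budding yeast Ras2 or Ste18 to GFP's extreme C terminus. Verify that it reaches the plasma membrane harmlessly in this host, at an abundance near α-synuclein's. Run both beside soluble GFP and the binding-impaired A30P mutant, using one vector and promoter, at a dose that soluble GFP cells tolerate. Score puncta separately from growth, dividing each strain's treated growth by its untreated growth. Only a response beyond anchored GFP's is a candidate for specificity.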